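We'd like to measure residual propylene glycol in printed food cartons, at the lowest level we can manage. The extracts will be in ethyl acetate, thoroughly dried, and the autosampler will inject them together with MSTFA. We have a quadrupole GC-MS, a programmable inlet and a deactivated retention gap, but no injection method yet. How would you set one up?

Most people would first worry about moisture consuming the MSTFA, but your drying takes care of that.

I'm more interested in your asking one setting both to move the sample along and to make a product. It's tempting to turn such a setting well up, yet conditions that favour the first job can spoil the second. Materials chemists meet this with light-polymerised peptide fibres. Forcing them to assemble more strongly can reduce polymerisation, probably because the molecules pack in the wrong geometry.

Your mechanism would be different. Heat vaporizes the sample, but MSTFA boils at about 130 °C and is probably gone from a 200–250 °C liner before the reaction is complete. You would then get needlessly small peaks and miss low residues. The evidence comes from chloropropanols and varies between laboratories, so for your glycol this is a suspicion to test.

Select the temperature for keeping the reagent in the liner. Begin at 100 °C, where chloropropanols can respond best, albeit with apparent yields below half. Compare 70, 100, 150 and 250 °C, four times each, since too cold an inlet also performs badly. Add a program from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, which can raise chloropropanol yields to roughly 50–85%. Keep the method with the best absolute area and repeatability.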